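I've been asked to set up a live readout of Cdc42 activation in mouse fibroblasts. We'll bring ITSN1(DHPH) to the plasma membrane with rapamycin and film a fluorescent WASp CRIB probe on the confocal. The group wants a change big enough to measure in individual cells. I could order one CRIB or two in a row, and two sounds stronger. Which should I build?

The signal comes from probe leaving the cytosol to bind newly activated Cdc42, so I want it cytosolic at the start. In HeLa cells carrying a recruitable activator, two consecutive WASp CRIBs are on the membrane before stimulation. One CRIB fused to dimericTomato partly avoids that and responds about twice as strongly as the plain single domain. That makes the dimer my starting construct.

The tandem's behavior isn't established in fibroblasts, so if I build it too, I'll image it at rest with and without the activator. A rim that needs the activator suggests real Cdc42 activity. If the rim appears regardless, I'll mutate both CRIBs to abolish Cdc42 binding.

To compare responses, I'll give 100 nM rapamycin for about five minutes and calculate 100 × (1 − after/before) from background-corrected cytosolic intensities, using a membrane marker to exclude shape changes.

If the mutant keeps its rim, the binding is off-target and I'll drop the tandem. If the tandem has no rim, or one that reflects GTPase binding, I'll keep it provided it responds well to Cdc42 activation and not to Rac activation.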